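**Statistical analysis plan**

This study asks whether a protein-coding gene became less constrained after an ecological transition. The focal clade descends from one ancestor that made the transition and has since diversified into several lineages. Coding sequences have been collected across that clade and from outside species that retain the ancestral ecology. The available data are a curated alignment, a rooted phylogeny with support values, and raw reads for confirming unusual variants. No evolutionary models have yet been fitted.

Any clade-wide conclusion will require agreement in direction among the major subclades. RELAX assigns a single exponent, K, to all test branches, with values under 1 indicating relaxation and values over 1 intensification. An influential subclade can thus determine a highly significant, well-converged result whose sign is wrong for its relatives. How often this happens is not established, so we will check directly.

1. Confirmed stops, frameshifts and splice defects will be placed on the tree. Alignable pseudogenes will be retained with disrupted codons masked.
2. Subclades will be fixed beforehand at the deepest well-supported splits, even if all copies are intact. None will consist of only a few short branches.
3. We will fit the full clade, then each subclade with its internal branches, against one specified outside reference. Other focal branches will belong to neither set.
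4. We will adjust for multiple testing and compare K values, regarding nonsignificant tests as inconclusive.
5. Opposing directions will be presented separately, and the full-clade model will be refitted without the suspected driver.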